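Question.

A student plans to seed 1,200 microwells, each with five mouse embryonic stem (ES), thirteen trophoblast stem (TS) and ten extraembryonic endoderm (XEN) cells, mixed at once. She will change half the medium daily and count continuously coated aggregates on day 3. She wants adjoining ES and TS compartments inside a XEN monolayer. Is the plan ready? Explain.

Model answer. Two components must attach to the same small object. If either occupies all its sites first, the other cannot join, so a generous dose can prevent assembly. Likewise, extra detector antibody can weaken a rapid test's line when the capture antibody is identical, probably by covering the sites needed for capture.

Here XEN and TS both attach to ES. XEN may coat ES alone, and the student's count would record those failures as successes.

The plan needs revising. XEN adheres to ES more strongly than TS does, so the desired arrangement can depend on XEN being scarce early. About five cells leave room for TS, while ten can exclude it despite identical adhesion. Waiting is unlikely to help, because sorting largely ends within 24 hours. Since laboratories' results are mixed, she should compare five with ten, keeping ES and TS fixed. She should stain all three lineages on days 1 and 3, accept partial early coverage, and require both ES–TS contact and a shared final coat.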